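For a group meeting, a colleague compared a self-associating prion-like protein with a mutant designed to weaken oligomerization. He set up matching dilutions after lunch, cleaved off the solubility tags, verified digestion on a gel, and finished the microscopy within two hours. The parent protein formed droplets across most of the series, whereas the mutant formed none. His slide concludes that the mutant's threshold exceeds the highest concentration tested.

The slide's lower bound could be false, and any fold change built on it could exaggerate the mutation's effect. Fully cleaved, weakly interacting proteins can take 10–12 hours to produce their first droplets, so some of his clear wells might have condensed overnight. The images support only an absence of droplets at two hours, leaving the threshold undetermined.

He should score parent and mutant together after at least 12 hours. The original wells will do if they stayed sealed. Otherwise, he needs new series, sealed immediately after protease addition and kept at one temperature, with cleavage checked again. Concentrating the tagged mutant to cover at least 300 µM would help.

Because the timing is drawn from limited evidence, he should also inspect the wells at 24 hours and extend the incubation if the boundary keeps dropping. After ruling out fibrils and aggregates, he can place each apparent threshold between the last clear well and the first with round droplets. The revised slide should specify time, temperature and buffer.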